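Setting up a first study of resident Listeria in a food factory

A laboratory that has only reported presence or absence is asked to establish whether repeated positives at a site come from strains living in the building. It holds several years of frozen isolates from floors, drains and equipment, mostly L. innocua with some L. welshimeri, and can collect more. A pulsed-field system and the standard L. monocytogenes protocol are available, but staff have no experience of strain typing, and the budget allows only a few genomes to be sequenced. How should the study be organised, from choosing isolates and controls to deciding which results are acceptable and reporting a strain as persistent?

Start with a pilot on the archive, and account for every isolate selected, including those that fail to type. Define persistence beforehand, for example as the same strain recovered on at least three dates over six months or more, despite cleaning.

Choose 60 to 100 isolates spread across years and locations, favouring repeatedly positive sites. Streak to purity, confirm the species and analyse each species separately. Add fresh swabs taken after cleaning and during production, plus raw materials, keeping three to five colonies per positive sample.

Train on about ten isolates until independent plugs give matching patterns. Use AscI and ApaI, digesting at the suppliers' recommended temperatures, and run 1% SeaKem Gold gels in 0.5× TBE at 14 °C, 6 V/cm and 120°, with 4 to 40 second switching for about 19 hours. Place XbaI-digested Salmonella Braenderup H9812 in the outer lanes and every fifth or sixth lane, and process one Listeria known to cut with both enzymes with each batch.

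Accept lanes with sharp bands, complete digestion and satisfactory controls. Repeat failures once from fresh plugs, adding 50 µM thiourea to the running buffer for smears. The protocol was developed for L. monocytogenes, and some L. innocua clones give good AscI patterns but consistently fail with ApaI, so demanding both could exclude an entire resident lineage. If ApaI fails again while the control cuts and the same plug digests with AscI, keep the isolate and record its pulsotype as the AscI pattern plus "ApaI non-typeable". Use the pilot to see how common this is at the site.

Compare patterns using Dice and UPGMA with about 1.5% tolerance, confirming matches by eye. Cluster L. innocua on AscI first, then subdivide by ApaI result. Treat differences of up to three bands as possibly related. Spend the genomes on the earliest and latest isolates of the main recurring type and of any recurring untypeable group, since shared failure does not prove identity. If staff time is scarcer than money, outsourced sequencing may prove better value than learning PFGE.

Report each candidate with its dates, sites and supporting evidence, marking calls that rest on one enzyme, alongside the numbers selected, typed and untypeable. Reserve "resident" for strains also found after cleaning, with no evidence of repeated arrival in raw materials.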